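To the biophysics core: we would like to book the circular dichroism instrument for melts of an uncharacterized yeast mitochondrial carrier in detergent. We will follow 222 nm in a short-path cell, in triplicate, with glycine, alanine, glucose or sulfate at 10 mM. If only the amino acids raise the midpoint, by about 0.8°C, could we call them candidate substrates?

Not much could be claimed from a design that reads binding from the stability of a single protein. Certain solutes stabilize proteins whatever their function, and replicates simply repeat that effect. Here it could give your carrier two false substrates.

Glycine and alanine at 10 mM can nonspecifically add about 0.5–1°C to detergent-purified mitochondrial carriers. Nobody has established why. The size on our instrument needs checking, but your supposed result falls within that range. The pair's resemblance and the two negatives wouldn't show recognition.

Please also send phosphate, dicarboxylate and ADP/ATP carriers in the same buffer, detergent and lipid. We will run all four proteins with each hit at 10 and 50 mM, each against its own blank. A convincing candidate should shift yours clearly more than the others, and would then need a transport assay.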